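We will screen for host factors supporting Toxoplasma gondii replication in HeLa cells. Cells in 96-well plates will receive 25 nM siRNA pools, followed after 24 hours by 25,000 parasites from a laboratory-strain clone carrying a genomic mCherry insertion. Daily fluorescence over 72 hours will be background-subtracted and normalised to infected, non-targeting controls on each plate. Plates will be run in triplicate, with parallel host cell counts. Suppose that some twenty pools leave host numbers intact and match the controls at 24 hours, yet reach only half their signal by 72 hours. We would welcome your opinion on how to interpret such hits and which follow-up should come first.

One thing you might question is whether inserting mCherry changed the parasite's growth. However, the same clone infects knockdown and control wells, so any fitness cost is shared. To create these hits, it would need to cause a specific dependence on those host genes, which is unlikely.

The timing deserves some care. By 72 hours, parasites have had time to exit and reinvade, and knockdown has also deepened since infection. Half the signal represents about one lost doubling out of roughly six, so modestly slower division, delayed egress or poorer reinvasion could each produce it. Matching at 24 hours argues against a large initial entry defect, although protein depletion may then have been incomplete.

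Off-target silencing is the risk most likely to remove individual hits, because triplicates of the same pool reproduce it faithfully.

I would treat these as credible candidate host factors supporting parasite growth after initial infection, with intact host counts arguing against simple cell loss. First, retest each pool's siRNAs individually, requiring at least two independent sequences that reproduce the phenotype and deplete the target. Then infect after established knockdown and count parasites per vacuole at about 24 hours, turning to egress and invasion assays if division is normal.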